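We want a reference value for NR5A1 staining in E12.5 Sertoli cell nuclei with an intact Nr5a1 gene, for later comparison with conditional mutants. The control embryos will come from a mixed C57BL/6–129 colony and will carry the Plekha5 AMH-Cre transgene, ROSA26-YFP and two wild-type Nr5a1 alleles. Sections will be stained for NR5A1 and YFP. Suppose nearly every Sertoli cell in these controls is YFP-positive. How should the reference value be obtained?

Start from what produces each signal. Cre recombines DNA between loxP sites. The reporter has such sites around a stop cassette, so Cre activity turns on YFP. Cre can excise the target only if that gene also has loxP sites.

Trouble arises when embryos with a floxed target are assumed to be unrecombined because they are young and still contain the protein. With this driver and background, the reporter labels essentially all Sertoli cells by E12.5, ahead of expectation. Protein from floxed Nr5a1 is still there at that point and is undetectable at E13.5. In floxed embryos, then, NR5A1 staining at E12.5 cannot show that Cre has yet to act.

These controls, however, have two wild-type Nr5a1 alleles. There are no loxP sites in the gene, so it stays intact in YFP-positive cells, however early Cre became active. It follows that the ordinary control measurement is the right one.

1. Confirm by routine genotyping that each control carries Cre, the reporter and only wild-type Nr5a1. The reference rests on this genotype.

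2. Collect controls at E12.5, matched in stage to the mutants, and fix and stain both groups in the same way.

3. Identify Sertoli cells within the cords and note the fraction with YFP. Labs get different results for reporter timing, so read this from your own sections.

4. Measure nuclear NR5A1 in those Sertoli cells using the same imaging settings for all samples. Leave out Leydig and rete testis cells, which also contain the protein.

5. Summarize the values for each embryo, and use the control embryos as the reference for mutants of the same stage.

The comparison requires an intact gene and does not depend on the date of Cre onset, so no earlier collection is needed. Keep the YFP-positive cells in the analysis and use the E12.5 controls as planned.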